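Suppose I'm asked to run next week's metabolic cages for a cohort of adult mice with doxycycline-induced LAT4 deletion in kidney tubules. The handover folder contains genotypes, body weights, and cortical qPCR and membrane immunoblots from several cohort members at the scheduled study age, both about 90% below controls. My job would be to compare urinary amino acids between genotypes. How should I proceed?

I can use the booking as it stands. Timing becomes a problem when a renal LAT4 knockout is judged by mRNA soon after induction, while much of the protein is still in the cortex. Here the cortical blots come from this cohort at the study age and already show the depletion I need.

I'll acclimate knockouts and littermates to the cages, collect timed urine samples and record their volumes. Then I'll run the full amino acid panel and interpret differences in excretion as effects of losing tubular LAT4.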